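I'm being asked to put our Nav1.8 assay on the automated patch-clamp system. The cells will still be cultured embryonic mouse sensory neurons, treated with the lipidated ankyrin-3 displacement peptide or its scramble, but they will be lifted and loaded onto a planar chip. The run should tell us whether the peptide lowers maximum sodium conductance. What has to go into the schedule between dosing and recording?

The schedule needs a cAMP step. Without one, these neurons show no detectable conductance loss from the peptide, and patching more of them by robot is no substitute for stimulating them. With it, the loss in culture is around a third. I'll dose at 30 µM for 24 hours, then time 30 minutes of 250 µM 8-Br-cAMP at 37°C to finish just before whole-cell recording in 500 nM tetrodotoxin. Every run will include equally stimulated scramble wells, and I'll score the peptide against those.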